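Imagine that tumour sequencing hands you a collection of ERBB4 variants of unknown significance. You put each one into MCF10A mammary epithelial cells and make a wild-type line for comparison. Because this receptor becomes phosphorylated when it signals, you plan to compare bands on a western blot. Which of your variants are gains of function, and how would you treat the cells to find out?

Most of you would starve them overnight and add neuregulin for ten minutes. In these cells, you should expect false negatives from that. Variants that really do drive extra growth can give you a band just like wild type's. When you see that match, the word for your notebook is "undetermined".

To bring out the difference, take away EGF for eight days. Leave in 10% serum, and run the cultures with and without 50 nanograms per millilitre of neuregulin-1β. Use young lines of matching passage, include the activating variant S303F, and measure growth alongside.

Then probe for three things: phosphorylated ERBB4, total ERBB4 and a loading control. Why total? Because a darker phospho band might just mean more receptor. It is a higher phospho-to-total ratio than wild type's, in the same medium, that supports more activation per receptor.

And if your variant still looks ordinary on day eight, look across at S303F. If that control worked, write "not detected in this model". If it failed too, do the experiment again.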